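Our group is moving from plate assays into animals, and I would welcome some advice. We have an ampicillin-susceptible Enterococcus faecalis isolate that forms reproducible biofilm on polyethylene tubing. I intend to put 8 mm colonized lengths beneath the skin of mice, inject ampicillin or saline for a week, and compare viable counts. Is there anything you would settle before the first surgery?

The customary choice is to implant the tubing uncut along its length, but that risks hiding real ampicillin activity. With no circulation through it, the bore clogs with tissue and immune cells, which can protect the enterococci inside from the drug. Those survivors still end up in your counts.

Slice every length into two troughs before you inoculate. Lay each trough open face down on the underlying tissue, in saline mice too, and confirm it has stayed that way before suturing. The benefit for ampicillin is uncertain, so include some whole tubes in your pilot.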